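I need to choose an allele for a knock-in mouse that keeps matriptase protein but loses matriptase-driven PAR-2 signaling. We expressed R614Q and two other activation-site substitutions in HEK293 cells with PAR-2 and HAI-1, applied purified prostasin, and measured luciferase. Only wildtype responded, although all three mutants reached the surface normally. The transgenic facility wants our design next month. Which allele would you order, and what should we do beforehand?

Hold the order, because these data do not establish loss of signaling. Soluble prostasin stimulates wildtype but misses R614Q, which performs about equally well when the cells make their own anchored, active prostasin. Normal surface levels cannot expose this error. Retest all three alleles as follows.

1. Seed coated 24-well plates with 250,000 HEK293 cells per well and wait 24 hours.
2. Transfect 100 ng of full-length prostasin plasmid with the anchoring signal preserved. In the same mix, put 100 ng each of matriptase, HAI-1 and PAR-2, 50 ng of serum response element firefly reporter and 20 ng of Renilla. Hold HAI-1 fixed, since it preferentially inhibits cleaved matriptase.
3. Pair each candidate, wildtype, catalytically dead S805A and a no-matriptase control with active prostasin, inactive S238A prostasin and empty vector.
4. Replace the medium at 18 and 48 hours, serum-starve overnight and read both luciferases. Use no purified prostasin.
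5. Divide each firefly/Renilla value by its prostasin-matched no-matriptase value.
6. Confirm that wildtype and R614Q respond with active prostasin, while S805A, S238A and either protease alone remain near baseline. If R614Q fails, fix the assay before judging the other two.
7. Verify modest induction using alkaline phosphatase-tagged PAR-2 in fibroblasts. Wash 48 hours after transfection, collect medium for four hours, and strip the remaining tag with 10 nM trypsin for 20 minutes. Calculate released over stripped activity, relative to empty vector. Wildtype may act without prostasin here, but R614Q should need it.

Discard any candidate that signals, and expect R614Q to be among them. A catalytic mutant fits your aim better, although it also removes matriptase's other proteolytic functions and may have severe effects.

Anchorage is the likely explanation, but the formats also differ in dose and duration. The contrast is established only for R614Q, so let the retest decide your other alleles.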